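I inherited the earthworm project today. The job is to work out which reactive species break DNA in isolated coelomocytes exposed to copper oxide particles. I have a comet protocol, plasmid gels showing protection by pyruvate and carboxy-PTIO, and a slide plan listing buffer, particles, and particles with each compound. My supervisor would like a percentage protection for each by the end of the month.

What would long tails with a scavenger tell me? It might have failed, or it might have broken the DNA itself. This plan can't separate those, and the gels involve no living cells. Carboxy-PTIO alone can cause some 60% comet damage in lymphocytes, unaltered by plasma exposure. The evidence is thin, though, and elsewhere, with other cells and endpoints, it appears harmless or protective. I'll have to check coelomocytes myself.

So particle-free slides come first, with each scavenger, its solvent, buffer and a positive control, all under the real dosing, embedding and incubation conditions. Anything clearly above buffer gets a lower dose or shorter incubation and another plasmid test, or gets replaced.

Then I need three independent time courses, including zero and staying below saturation. If raw baselines are low and alike, I'll calculate 1 − (S − S₀)/(V − V₀), comparing the rise with scavenger against the rise with vehicle, and seek independent confirmation. A high, flat curve would falsely give 100%, so there I'll write "undetermined, reagent damage observed".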